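A heparin chemist would naturally assume that a fragment resisting glycuronidase has a sulfate on its end sugar, since that sulfate blocks the enzyme. Yet many four-sugar fragments resist without it. Some probably lack a neighbouring sulfate that the enzyme prefers, so unsulfated ends are undercounted.

A toxicologist may likewise trust a kidney chip whose outflow shows no rise in the injury protein KIM-1. But cells can die without releasing more of it, possibly because the test compound hinders its shedding. Each test answers yes only when two things are true, although the investigator is asking about just one.

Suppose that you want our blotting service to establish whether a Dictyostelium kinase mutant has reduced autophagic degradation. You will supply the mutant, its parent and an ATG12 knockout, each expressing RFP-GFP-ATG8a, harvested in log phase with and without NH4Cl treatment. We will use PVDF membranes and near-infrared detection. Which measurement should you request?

You are choosing one product to represent a pathway, and every further reaction needed to make it is another way to miss real activity. The familiar choice, free GFP at 27 kDa, needs ATG8a removed and the two fluorophores separated. That separation is the counterpart of the favourable neighbouring sugar or the shedding step. If it fails, every strain scores near zero, and a defective mutant resembles its parent.

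In NH4Cl-treated Dictyostelium, the product of autophagy can be intact RFP-GFP, with no free GFP detectable. Unlike the chemist or toxicologist, you can keep your assay and simply read another band.

Treat with 100 mM NH4Cl twice for two hours each, and request anti-GFP and anti-RFP blots spanning 20–100 kDa. Both should show full-length reporter near 70 kDa and a product near 54 kDa that weakens in the knockout. Once this is confirmed for your construct, request product / (product + full-length) from background-corrected anti-GFP signals. Count free GFP as product only if it appears and depends on autophagy.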